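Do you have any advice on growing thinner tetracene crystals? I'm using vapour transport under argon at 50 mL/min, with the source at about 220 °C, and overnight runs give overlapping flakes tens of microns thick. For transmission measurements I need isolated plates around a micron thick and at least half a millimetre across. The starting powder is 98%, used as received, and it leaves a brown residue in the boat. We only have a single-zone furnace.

You're probably growing too fast for too long. Try a source at 180 to 190 °C for one to three hours, with only 10 to 20 mg of powder and the same argon flow. Lower supersaturation gives fewer nuclei, and stopping early keeps the plates thin.

Purify the material first, since the residue suggests impurities or oxidation products that encourage intergrowth. Your existing flakes make good feedstock for one or two more sublimations. Use a clean liner, purge for at least 30 minutes before heating, and exclude light.

One zone is enough. Wrap insulation around the tube at the furnace exit to spread the gradient over 10 to 15 cm, which separates the crystals. Check briefly every half hour, stop when plates reach half a millimetre, and cool under argon. If nothing appears, go up 10 °C. If they still crowd, go down 10 °C or halve the flow. Should they stay too thick, try sublimation between glass slides a few hundred microns apart on a hotplate under inert gas.

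Lift free-standing plates with a fine hair and let them cling to the substrate. Choose ones that extinguish uniformly between crossed polarisers, and check thickness by profilometry or AFM. Keep the thinnest too, because a micron can transmit very little at the strongest absorption peak.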